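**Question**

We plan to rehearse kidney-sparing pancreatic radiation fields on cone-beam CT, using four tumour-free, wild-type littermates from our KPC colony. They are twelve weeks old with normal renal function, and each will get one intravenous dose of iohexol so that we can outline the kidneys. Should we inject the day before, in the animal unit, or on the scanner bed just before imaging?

**Best answer**

Contrast injury to the kidneys is the usual concern, but one routine dose with normal renal function poses little risk.

An immediate scan does set a short deadline, and short deadlines make slow responders look like non-responders. Your tumour-bearing mice offer an example. Their poorly perfused tumours seem to refuse the liver agent Fenestra LC at one hour, but are patchily bright a day later.

That error requires a target that fills slowly, and you have none. These animals have no tumours, and healthy kidneys are richly perfused and start concentrating iohexol within minutes. By the next day it will have left in the urine. Inject on the bed and scan straight away.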